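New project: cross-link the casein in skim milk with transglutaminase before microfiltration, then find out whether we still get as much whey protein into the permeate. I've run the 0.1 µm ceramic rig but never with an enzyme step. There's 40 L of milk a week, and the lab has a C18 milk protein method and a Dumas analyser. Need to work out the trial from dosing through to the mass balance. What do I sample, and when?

Sample the milk before dosing, after incubation and just before filtration, then permeate and retentate together at concentration factors of 1.5, 2 and 3. Finish by weighing and sampling the pooled permeate, drained retentate and a water rinse.

If rig hold-up allows, split each week's milk into 20 L treated and 20 L control with the same temperature history. Run three weeks, alternating the order and restoring water flux between runs. Choose the dose beforehand on 50 mL portions, trying 0, 1, 2 and 4 U/g protein at 40 °C for 30, 60 and 120 minutes. At 2 U/g, 20 L needs about 14 g of a 100 U/g powder.

I'd filter straight after incubation, at 50 °C with matched crossflow and transmembrane pressure, logging flux. Skip the bulk heat stop, because denatured whey protein would be retained. The enzyme will keep working, so hold timings constant and quench HPLC samples immediately. Overnight incubation at 4 °C is easier to schedule, but releases β-casein from the micelles.

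For α-lactalbumin and β-lactoglobulin, bring every sample to pH 4.6, diluting retentates first, then centrifuge and run the supernatant on the C18. In whole samples, whey peaks can grow even while the enzyme consumes some whey protein, probably because cross-linked casein elutes under them. That inflates the feed value and understates transmission. Some polymer may stay soluble, so have the dose trial supernatants checked once by SDS-PAGE. Trust the areas if they track the whey monomer bands. Follow casein loss separately in denaturing, reducing buffer.

Use Dumas for total and non-protein nitrogen (soluble in 12% TCA), taking true protein as the difference times 6.38. This also corrects for the ammonia the enzyme releases. Permeate is dilute, so trust HPLC more there. If HPLC fails the gel check, use true protein in the 0.45 µm filtered supernatants as a bulk whey estimate, though it also counts soluble polymer.

Your main result is permeate mass times concentration, divided by the same product for the milk before dosing, for each whey protein. Free passage gives about 67% at threefold concentration, so expect less. Aim for permeate, retentate, rinse and withdrawn samples to total 95 to 105% of the feed.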